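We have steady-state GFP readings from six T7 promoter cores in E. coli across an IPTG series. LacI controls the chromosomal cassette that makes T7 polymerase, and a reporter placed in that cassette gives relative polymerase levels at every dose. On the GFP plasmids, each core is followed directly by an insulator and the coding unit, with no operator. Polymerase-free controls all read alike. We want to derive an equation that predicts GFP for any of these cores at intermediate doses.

A T7-family promoter held off by a bound repressor still leaks in proportion to its drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. Whether that needs its own term follows from the states the promoter can occupy.

1. Give the empty promoter a statistical weight of 1 and the transcribing promoter a weight of x^m. The exponent m is an empirical measure of steepness.

2. If a repressor at level R competes for the promoter, add a state with weight (R/K_R)^n. The active fraction becomes x^m/[1 + x^m + (R/K_R)^n].

3. At steady state, reporter level is proportional to production. Multiply the fraction by maximum output α and add background β.

4. This expression sends every core to β at saturating repressor, whereas real repressed promoters settle higher. For those, add the empirical term δx outside the fraction, with δ specific to the repressor and operator arrangement. That addition is what lets repression parameters carry across cores and polymerase levels.

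5. Now identify the states in these constructs. The GFP promoters have no operator. LacI acts only upstream, on polymerase production, and its effect is already contained in the calibrated T. There is no repressor-bound state and no residual leak from such repression to describe. The ordinary activation curve therefore applies:

G = β + αx^m/(1 + x^m).

6. Fit all six titrations together on a log scale, sharing α, β and m and allowing one K_A per core. Leave m free. The matching polymerase-free controls support a common β, while any GFP caused by basal polymerase at zero IPTG enters through T.

7. For a new dose, interpolate T from the calibration, divide by the chosen core's K_A, and evaluate the curve. Hold out one intermediate dose to check the prediction.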